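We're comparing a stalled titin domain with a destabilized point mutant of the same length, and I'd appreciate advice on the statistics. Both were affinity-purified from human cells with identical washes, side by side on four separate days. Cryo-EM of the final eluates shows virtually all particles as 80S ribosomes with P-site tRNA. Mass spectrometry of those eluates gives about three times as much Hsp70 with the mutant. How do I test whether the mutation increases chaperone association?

A routine paired comparison will do. Had your washes left bare 60S particles, Hsp70 might have been gripping proteins normally covered by the small subunit. Your micrographs show assembled ribosomes in the very material you measured, which removes that concern.

For each eluate, express Hsp70 intensity relative to the mean large-subunit intensity. Calculate the log2 mutant-to-wild-type ratio for each day, then test those four values against zero with a one-sample t-test. Give the fold change and confidence interval. An interval above zero on the log scale supports greater association with the mutant.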